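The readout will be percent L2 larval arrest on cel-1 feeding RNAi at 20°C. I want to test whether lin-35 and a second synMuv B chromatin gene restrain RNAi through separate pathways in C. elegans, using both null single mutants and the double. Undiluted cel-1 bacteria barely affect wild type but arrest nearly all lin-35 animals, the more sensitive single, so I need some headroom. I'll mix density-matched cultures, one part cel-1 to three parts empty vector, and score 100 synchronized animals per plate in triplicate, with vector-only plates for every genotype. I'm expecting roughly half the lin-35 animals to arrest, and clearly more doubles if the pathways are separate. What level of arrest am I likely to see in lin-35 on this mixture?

The expectation of half arrest rests on dilution turning the phenotype down gradually. That holds when the dose stays within the responsive part of the curve, but the only information here is that undiluted bacteria arrest nearly all lin-35 animals. This could mean a large excess of trigger or barely enough.

Arrest is a threshold outcome. An animal stops at L2 only if the capping enzyme encoded by cel-1 falls far enough, early enough. Synchronized, genetically identical larvae each eat many bacteria, so they will receive much the same quarter dose and should have similar thresholds. The population can therefore go from nearly complete arrest to almost none over a narrow range, with animals that are depleted slightly too late growing past L2. The minimal response of wild type offers no reassurance that the food has potency to spare. Amplification of silencing in lin-35 might offset some dilution, but it already contributes to the undiluted result.

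Density matching makes the ratio reproducible, vector-only plates reveal arrest or delay caused by genotype alone, and 300 animals give a sampling error of about three percentage points before plate variation. None of these places the dose in the responsive range.

Missing that range could change the conclusion. Low arrest in both singles would be informative if the double arrested strongly. However, if all three fell below threshold, a real enhancement would be invisible and could be mistaken for a shared pathway. Committing to this one mixture is therefore unsafe.

I would expect lin-35 arrest well below half, possibly near zero, although no reliable percentage follows from one near-saturated point. Before the comparison, titrate lin-35 on 100, 75, 50, 25 and 12.5 percent cel-1 bacteria, then test all genotypes at the dilutions that bracket its measured midpoint.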